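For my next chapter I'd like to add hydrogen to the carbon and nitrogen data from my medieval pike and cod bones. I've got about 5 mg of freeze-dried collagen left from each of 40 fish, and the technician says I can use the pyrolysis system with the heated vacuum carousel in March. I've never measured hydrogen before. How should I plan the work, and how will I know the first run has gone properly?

Plan on a two-water equilibration, with one pilot run before you commit the fish. Some of collagen's hydrogen can swap with atmospheric moisture, and exposing separate portions to two known waters lets you calculate the non-exchangeable value you want. Duplicates of about 0.35 mg for each water use 1.4 mg per fish, leaving plenty for repeats. That makes 160 capsules, or about 220 with standards, so book two weeks. If the lab has calibrated collagen standards spanning your range, one equilibration alongside them halves the work.

Before March, check that your C:N ratios are within 2.9–3.6, and gather silver capsules, two waters about 1000‰ apart, sealed reference waters, polyethylene, the keratins CBS and KHS, and a bulk collagen for every run. Commercial fish gelatin is good for practice. Ask for a chromium-packed reactor, since nitrogen-rich samples give biased values on glassy carbon.

Use the lab's established settings if it has them. Otherwise, start by evacuating, equilibrating for two hours at 60°C, and drying under good vacuum for at least two hours, then switch to helium without opening the lid. Fold capsules loosely so vapour gets in, match weights within about 10%, and keep timings identical. Mix pike and cod across runs so that drift can't mimic a species difference.

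For the pilot, run the standards, the bulk collagen and two fish of each species with both waters. It has worked if blanks are negligible, replicates agree within about 3‰, the keratins match their accepted values, and polyethylene reads the same after both waters. Collagen should show a consistent exchangeable fraction, probably 5–10% with these settings. The often quoted 17–25% comes mostly from offline methods, where re-adsorbed moisture may inflate it. Labs differ on this, so check your own range with the bulk collagen and correct each fish with its own measured fraction. A fraction near zero suggests poor vapour access, while one well above 11%, or a shift in polyethylene, is a reason to check the drying. Cod should generally be heavier than freshwater pike, although brackish fish can blur that.

Record the equilibration and drying conditions and which keratin values you used, because those values have been revised and you'll need all of this to compare your data with published work.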